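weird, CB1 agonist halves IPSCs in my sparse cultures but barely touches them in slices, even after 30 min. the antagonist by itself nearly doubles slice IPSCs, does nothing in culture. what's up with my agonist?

Your agonist is probably fine. The antagonist result suggests that endocannabinoids already suppress release in slices, leaving little for it to add, whereas they wash away from sparse cultures. Constitutive CB1 activity could also do this, since AM251 and rimonabant are inverse agonists.

Block 2-AG synthesis by preincubating with 1 µM DO34 for about an hour, or try 10 to 20 mM BAPTA in the pipette for calcium-dependent tone. The antagonist effect should shrink and the agonist effect grow. If not, try a neutral antagonist such as NESS 0327, which should do little against constitutive activity.

If the agonist still fails with the tone removed, suspect losses to tubing and tissue. Use a glass reservoir, short PTFE lines and a BSA carrier, and record superficial cells. Rinse the lines with ethanol, since leftover antagonist sticks.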